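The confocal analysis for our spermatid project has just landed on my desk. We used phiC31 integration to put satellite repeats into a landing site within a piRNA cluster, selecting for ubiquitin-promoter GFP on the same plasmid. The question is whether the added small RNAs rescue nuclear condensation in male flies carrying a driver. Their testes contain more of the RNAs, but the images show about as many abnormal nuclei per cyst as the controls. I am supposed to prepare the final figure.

I should get a version of this allele without the GFP cassette and image that before claiming a failed rescue. Integration left a powerful promoter in the cluster, where it may cause RNAs to accumulate without functioning. Measuring additional cysts would only describe the same questionable allele more precisely.

I will check the map for loxP sites and for any marker belonging to the landing site. Flanked markers can come out with Cre, which I will then cross away. The rest require editing. PCR must show the markers absent and the repeats retained.

My figure will compare background-matched parental, GFP-bearing and cleaned chromosomes, alongside fresh measurements of satellite and host cluster piRNAs.

For an independent panel, I will try increasing output from the endogenous satellite. Before using Kipferl mutants there, I need replicated small RNA sequencing showing an increase in testes of the genotype I image. Even then, effects on other repeats limit the inference.

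Promoter interference is sparsely documented and may not occur here. I will call it likely if rescue emerges only after cleanup and the independent panel agrees.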